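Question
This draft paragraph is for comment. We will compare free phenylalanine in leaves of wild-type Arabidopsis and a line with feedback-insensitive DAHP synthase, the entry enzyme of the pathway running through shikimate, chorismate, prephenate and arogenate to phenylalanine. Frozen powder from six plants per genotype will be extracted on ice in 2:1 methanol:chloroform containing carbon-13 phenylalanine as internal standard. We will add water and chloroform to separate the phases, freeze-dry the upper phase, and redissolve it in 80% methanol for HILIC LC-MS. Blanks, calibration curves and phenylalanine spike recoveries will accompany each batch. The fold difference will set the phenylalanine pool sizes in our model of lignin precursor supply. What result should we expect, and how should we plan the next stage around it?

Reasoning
Your engineered leaves should push more carbon into the pathway, so a real rise in phenylalanine is likely. However, releasing the entry enzyme leaves later controls intact. Arogenate dehydratase is known to be inhibited by phenylalanine, so the frozen powder may also hold much more arogenate than the wild type does.

Cold methanol and chloroform should stop the enzymes, which makes continued metabolism a minor concern. On partitioning, phenylalanine enters the upper phase, and the labelled standard corrects for its losses and later ion suppression. But arogenate goes with it, as do the leaf's organic acids, and nothing buffers the mixture. Freeze-drying then concentrates those acids. I am relying here on known chemistry: arogenate is acid-labile, losing carbon dioxide and water to become phenylalanine itself. Prephenate decomposes similarly, but gives phenylpyruvate, which would not be counted in your peak.

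By the time you redissolve the residue, some of its phenylalanine may therefore have been made in the tube. No chromatography can separate that from the original pool. Blanks contain no arogenate, and calibration and spike recoveries would look perfect because the added phenylalanine behaves properly. Nor would the error cancel in the ratio if the engineered line has proportionally more arogenate. Six plants could agree closely on an inflated value.

I would expect a clear increase, with a substantial risk that its size is overstated. I am confident of the chemistry, but cannot tell how much conversion your extracts will allow. It matters because the model would assign carbon held upstream of a regulated step to the pool available for lignin.

Before fixing those pool sizes, split powder from both genotypes three ways. Process one portion as drafted, keep another mildly alkaline through extraction, drying and redissolution, and deliberately acidify an extract of the third to convert its arogenate. Acidified minus alkaline estimates the convertible pool, while drafted minus alkaline reveals your artefact. Build the model on the alkaline values, retaining the original method only if the two agree.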